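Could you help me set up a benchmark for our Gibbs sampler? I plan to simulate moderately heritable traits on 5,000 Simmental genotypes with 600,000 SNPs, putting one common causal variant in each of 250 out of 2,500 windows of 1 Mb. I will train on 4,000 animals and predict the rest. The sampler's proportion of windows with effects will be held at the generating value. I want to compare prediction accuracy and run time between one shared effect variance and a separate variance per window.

You can run this directly at full density. Your 150 SNPs per training record would be a concern if the sampler had to learn the proportion of active windows. A shared variance then pushes the estimate towards one, while separate variances leave it about where it began. But you are holding it at the true 250/2,500 = 0.1, so there is no estimate to go wrong.

1. Generate several replicate traits and save every animal's true breeding value. Use the same traits and the same training split for both models, so that comparisons are paired.

2. Set the proportion to 0.1 with updating switched off. Individual windows will still move in and out, as they should.

3. Give each SNP in an included window an inclusion probability of k/m, up to a maximum of one, where m counts that window's SNPs. Take k = 2, which predicts slightly better than 10 at this density when the proportion is fixed.

4. Set the prior mean of the effect variance to Va/(H × 0.1 × 2,500 × 2), or Va/(500H). Va is your simulated additive variance and H is mean heterozygosity. For a scaled inverse chi-square prior on four degrees of freedom, the scale is Va/(1,000H). Use it for both models.

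5. Run more than one chain per model, discard burn-in, and check that genetic variance, residual variance and predictions have settled.

6. Correlate predicted and true breeding values in the 1,000 held-out animals. Summarise the difference between models across replicates, with its standard error.

7. Time both models on the same hardware with the same thread count. Record effective sample sizes too, since fast iterations are of little use if mixing is poor.

A preliminary run on fewer markers would only estimate a number you already know. Go ahead with all 600,000 SNPs, and state in the report that both models were given the true proportion.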